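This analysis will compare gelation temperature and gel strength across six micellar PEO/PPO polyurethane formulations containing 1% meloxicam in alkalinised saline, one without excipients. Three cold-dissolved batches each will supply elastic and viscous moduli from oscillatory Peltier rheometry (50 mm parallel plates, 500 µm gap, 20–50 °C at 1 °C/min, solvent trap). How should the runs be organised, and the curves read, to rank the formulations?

A ramp ranks formulations fairly if the samples keep pace with it. Heat crosses 500 µm of aqueous sample in roughly two seconds, giving a lag of only hundredths of a degree at 1 °C/min. The upper plate may add a small offset, but this is shared. Micellar packing could be slower, although PEO/PPO systems generally set within seconds to a minute or so. Reversing a two-degree difference would require lags differing by two minutes, so only near ties are vulnerable. Evaporation should be minor over 30 minutes with a solvent trap.

Each of the 18 batches should therefore be loaded cold as a fresh aliquot, equilibrated for the same time at 20 °C and run on the planned ramp, in three blocks containing all six formulations. Frequency should be fixed, for example at 1 Hz, with strain inside the linear range. Gelation temperature is read where G′ rises through G″, and strength as G′ at a common temperature such as 37 °C, confirming that G′ exceeds G″ there. The two properties are ranked separately against the excipient-free formulation, with differences within batch scatter treated as ties.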